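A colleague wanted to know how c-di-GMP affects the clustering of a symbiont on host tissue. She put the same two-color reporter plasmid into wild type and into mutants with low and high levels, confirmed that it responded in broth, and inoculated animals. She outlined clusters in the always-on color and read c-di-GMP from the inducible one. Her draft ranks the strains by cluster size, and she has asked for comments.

The high-level mutant makes the most reporter, so identical plasmids need not have identical side effects. Its clusters could be disrupted, spoiling both size and signal, however well the broth test went. She should take all sizes from separate animals given GFP-only versions, matching dose and timing. She should then compare area, number and compactness between versions, starting with that mutant, and keep sensor readings only for strains that agree. Evidence for this disruption is limited, so the comparison is how she learns whether her plasmid causes it.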